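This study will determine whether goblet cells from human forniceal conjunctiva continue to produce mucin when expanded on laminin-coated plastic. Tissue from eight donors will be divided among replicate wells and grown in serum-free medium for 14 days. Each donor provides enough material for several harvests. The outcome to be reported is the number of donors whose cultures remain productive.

Classification will rest on change over time, because staining and secretion can persist without detectable MUC5AC transcript and with almost no full-size protein. Outgrowths from days 7 and 14 will be compared with each other and with donor-matched day-0 epithelium for reference-normalized MUC5AC mRNA and protein of approximately 500 kDa or larger. Lysate mucin and equally timed supernatant collections will be normalized to cell protein. Productive cultures must sustain all four measures, and absent transcript will mean failure regardless of staining. Lacking validated limits, we will set them from pilot donors and replicate variation.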